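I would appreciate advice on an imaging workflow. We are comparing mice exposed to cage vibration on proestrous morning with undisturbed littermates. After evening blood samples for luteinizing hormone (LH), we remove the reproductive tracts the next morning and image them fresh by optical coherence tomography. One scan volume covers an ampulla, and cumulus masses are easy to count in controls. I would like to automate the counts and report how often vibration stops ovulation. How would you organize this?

Have the software send every empty scan for a search of the whole oviduct before it assigns a zero. Some stressed mice apparently ovulate early, and by morning their oocytes have traveled beyond the region you image. Their evening LH can be flat too, so agreement between the assay and the scan does not establish blockade.

Keep both oviducts intact and collect about 16 to 17 hours after the expected LH peak, alongside controls. After an empty scan, transfer the tissue to buffered saline and tease it open along its full length under a dissecting microscope. Additional scans can replace this only once you have checked them against dissection, because oocytes that have shed their cumulus may be harder to see.

Store number, position and any damage for each side. Label ampullary oocytes "approximately normal timing" and downstream oocytes "possible early ovulation." Require two fully searched, empty oviducts for "not detected by collection."

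The evidence for this effect is slim, so measure its frequency under vibration and confirm the timing in a cohort collected earlier.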